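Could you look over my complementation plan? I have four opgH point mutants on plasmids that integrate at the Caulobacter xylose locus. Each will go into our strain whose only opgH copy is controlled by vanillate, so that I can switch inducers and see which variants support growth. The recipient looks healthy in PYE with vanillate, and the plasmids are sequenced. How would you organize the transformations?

Move the recipient into M2G minimal medium with 0.5 mM vanillate, and keep it there until all four derivatives are verified. Adding an allele counts as a new construction. OpgH depletion derivatives can be unrecoverable on PYE even when their parent thrives on it, so your healthy culture is no guide.

1. Prepare competent cells from the M2G culture, and use the same induced medium after the pulse.
2. Select on M2G agar with vanillate and your antibiotic at 30°C. Expect to wait roughly three to five days.
3. Purify colonies on that agar and confirm integration by PCR. Never omit vanillate here, because minimal medium does not rescue loss of OpgH and your variants may be inactive.
4. Freeze the clones, then wash out vanillate and run the xylose test. PYE is acceptable at this point.

Periplasmic glucans protect the envelope in dilute surroundings, which may explain why PYE is troublesome during transformation. That explanation is unproven, since M2G also alters nutrition and growth rate. You can check the medium dependence by transforming one plasmid under both conditions.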